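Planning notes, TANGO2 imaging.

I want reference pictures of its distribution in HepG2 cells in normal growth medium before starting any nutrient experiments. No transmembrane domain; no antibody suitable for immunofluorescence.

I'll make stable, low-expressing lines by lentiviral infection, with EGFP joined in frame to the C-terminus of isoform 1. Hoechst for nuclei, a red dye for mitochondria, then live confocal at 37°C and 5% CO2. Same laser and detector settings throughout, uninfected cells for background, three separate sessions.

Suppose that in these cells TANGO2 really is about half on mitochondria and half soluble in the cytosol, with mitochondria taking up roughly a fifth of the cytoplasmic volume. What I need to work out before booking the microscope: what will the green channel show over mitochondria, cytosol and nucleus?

If these pictures turned out to be misleading despite clean backgrounds and three matching sessions, I would look first at what the EGFP was attached to. Uninfected cells cannot reveal cleavage, and free EGFP would reproducibly fill the cytosol and nucleus, making TANGO2 seem more soluble than it is.

How much cleavage would that take? With half the protein in a fifth of the cytoplasmic volume and half in the other four fifths, the concentration ratio is 2.5 to 0.625, or four to one. If a tenth of the cytoplasmic fluorescence were free tag, the ratio would still be about 3.3. Erasing the contrast would take about 60% free tag. Nothing here suggests that much: C-terminal EGFP fusions usually stay largely intact, and these cells are well fed and expressing little. An anti-GFP blot could confirm this cheaply, but I would not delay imaging for it.

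I also wonder whether the tag could prevent targeting. There is no C-terminal membrane anchor for it to obstruct, the N-terminus remains free, and low expression makes saturation of binding sites less likely. I have no particular reason to expect mislocalisation.

So I expect the green channel to show a clear mitochondrial network matching the red dye, over a diffuse cytosolic glow above the uninfected background. Mitochondria should be at most about four times as bright as the cytosol, and roughly two to three times is more realistic once optical blur mixes thin tubules with their surroundings. The nucleus should be dimmer than the mitochondria and probably dimmer than the cytosol, though not necessarily black. At roughly 58 kDa, the intact fusion could enter slowly through nuclear pores, so faint nuclear green would not itself indicate cleavage. I can book the microscope as planned.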